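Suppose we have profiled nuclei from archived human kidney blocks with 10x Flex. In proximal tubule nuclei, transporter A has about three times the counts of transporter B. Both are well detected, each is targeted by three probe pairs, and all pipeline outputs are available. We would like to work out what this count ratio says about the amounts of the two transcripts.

Let a transcript have abundance a, and let probe j detect it with efficiency e_j. Ignoring depth, the expected gene total is a × (e_1 + e_2 + e_3).

Totals thus compare abundances only when summed efficiencies match. Yet probes within a gene can differ more than a hundredfold. Three probes of efficiency e give 3ae, whereas one working probe gives about ae. Our threefold ratio could therefore arise at equal abundance, and dividing both totals by three preserves it. Dividing by the number of working probes gives ae for both.

To estimate that number, take probe means from the raw probe matrix over all real nuclei, pooling conditions and including zeros. Within a gene, a cancels:

r_j = mean_j / highest mean ≈ e_j / e_best.

Retain probes with r ≥ 0.2 in one shared list, calculate retained counts / number retained for each nucleus, and normalize. The cutoff is a convention, so also try 0.1 and 0.3.

This argument assumes adequate counts and an on-target best probe, so check which cell types it labels. Best probes also differ between genes, leaving the values relative and any accuracy gain unproven. Compare conclusions with ordinary sums.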